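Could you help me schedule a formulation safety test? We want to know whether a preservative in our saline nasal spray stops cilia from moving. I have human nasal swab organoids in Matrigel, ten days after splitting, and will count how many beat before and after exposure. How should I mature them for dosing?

Going straight into differentiation medium risks leaving little baseline beating, because nasal organoids are mostly solid and their inward-facing cilia probably need a cavity. Hollow them out first with four days in Advanced DMEM/F-12 plus 1% each of HEPES, GlutaMAX and penicillin/streptomycin, refreshed halfway. Omit growth factors and all inhibitors. Once lumens have enlarged, feed complete PneumaCult-ALI with 10 µM DAPT on alternate days, and expect dense beating after another 6–10 days. Evidence is limited and laboratories disagree, so compare against a direct switch before dosing anything.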